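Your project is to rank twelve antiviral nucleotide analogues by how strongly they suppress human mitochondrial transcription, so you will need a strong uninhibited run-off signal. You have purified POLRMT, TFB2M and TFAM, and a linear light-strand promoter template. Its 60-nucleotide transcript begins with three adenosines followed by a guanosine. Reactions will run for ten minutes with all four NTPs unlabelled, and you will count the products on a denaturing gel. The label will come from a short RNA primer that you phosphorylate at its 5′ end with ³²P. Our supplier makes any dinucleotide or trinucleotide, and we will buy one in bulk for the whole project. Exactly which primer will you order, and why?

The transcript starts AAAG, so the natural candidates are AA and AAA, which match from the first position, and AAG, which matches from the second. Since only primed transcripts will be visible, the signal depends on how well a primer competes with unlabelled initiation.

The ATP needed for elongation is also that competitor. It can occupy the first two positions and start an invisible chain. AA offers only two weak base pairs against it, so I would expect a trinucleotide to capture more starts. Cutting ATP sharply would help the primer, but would also slow elongation and flatter any adenosine analogues in your ranking.

AAG is tempting because its guanosine fixes the register and strengthens pairing. However, the polymerase and TFB2M hold the melted template in position to begin at the normal start site. AAG would leave that site empty and require pairing out to the fourth base, so a better duplex need not mean better initiation. AAA mimics the natural three-base product and is extended directly by GTP.

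AAA could slip on the run of template thymidines, producing some abortive products and slightly longer transcripts. That should be similar across lanes, and you can count closely spaced run-off bands together. The radioactive phosphate also adds charge, but on AAA it sits where a natural transcript carries its triphosphate, so I expect it to be tolerated.

The labelling mixture brings along kinase and leftover radioactive ATP. That ATP could label transcripts by initiating them, although the cold ATP will dilute it heavily. Active kinase matters more, since it could move label between RNA ends in the presence of nucleotides, but heating deals with that.

I would order the RNA trinucleotide ApApA, with free hydroxyls at both ends, so that the 5′ end accepts the label and the 3′ end can be extended. I would heat-inactivate the kinase after labelling and titrate the primer once at the final NTP concentrations before starting the analogues. I am fairly confident that this will give a strong, countable run-off, though less sure that it will be a single sharp band.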